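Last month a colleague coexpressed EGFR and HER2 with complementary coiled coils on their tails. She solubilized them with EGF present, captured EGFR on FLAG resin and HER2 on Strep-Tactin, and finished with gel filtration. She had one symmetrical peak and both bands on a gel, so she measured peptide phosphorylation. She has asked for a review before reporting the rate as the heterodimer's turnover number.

That assignment is premature. EGF-driven EGFR homodimers can persist through all these steps and make up roughly half the pool. She should measure the EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. With only these two dimers present, the heterodimer fraction is 2/(R + 1). Replacing EGFR's dimerization arm with a flexible linker would help separate their contributions, because it disrupts homodimers while sparing HER2 binding and phosphorylation. That variant is unvalidated for purified kinetics, so its composition needs checking too. Meanwhile, she should report the preparation's activity, with the homodimer contribution undetermined.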